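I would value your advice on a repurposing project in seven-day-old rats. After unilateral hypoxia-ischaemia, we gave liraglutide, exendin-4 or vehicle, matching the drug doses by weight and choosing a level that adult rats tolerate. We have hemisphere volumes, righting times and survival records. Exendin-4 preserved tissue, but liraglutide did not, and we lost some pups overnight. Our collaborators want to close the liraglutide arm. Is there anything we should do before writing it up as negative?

First find out whether liraglutide lowers blood glucose in your injured pups. Adult tolerability cannot tell you, and equal doses need not have equal side effects. In injured newborn mice, the related drug semaglutide can cause rapid, prolonged hypoglycaemia and deaths at a dose where exendin-4 does not. A brain short of glucose suffers more damage, so a useful drug may appear to do nothing.

Start with a glucose time course in injured animals from all three arms. Sample before injection, then 30 minutes, 2 hours and 24 hours later. Meanwhile, sort the overnight deaths by treatment. If you assigned dead pups the worst outcome, present survivors separately too, because averaging can hide protection behind toxicity.

Should glucose fall, begin oral supplementation at 2 mg/g and repeat the time course, giving more if correction is incomplete. Then find each drug's dose independently, making sure to go downwards. Semaglutide's starting range in mice is about 0.1–0.5 µg/g as one injection, but liraglutide in rats needs its own range. You could begin with a half and a quarter of your current dose. Look for tissue preservation with normal glucose and no excess mortality.

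Next, cross vehicle, the current dose and a reduced dose with the presence or absence of glucose. The telling comparison is the current dose plus glucose against vehicle plus glucose. Protection that emerges there suggests hypoglycaemia was concealing it.

Follow body temperature after the pups rejoin their mother, as cooling could make a treatment look better than it is. Also assay brain cAMP, an indirect sign of engagement, before concluding that the drug stays outside the brain. Start at 30 minutes and allow for slower absorption. Do not count on a different injection route to prevent low glucose.

I am extrapolating from sparse mouse evidence in which masking is likely but unconfirmed, so let your own readings decide. If they stay normal, examine exposure, treatment timing and power before closing the arm.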